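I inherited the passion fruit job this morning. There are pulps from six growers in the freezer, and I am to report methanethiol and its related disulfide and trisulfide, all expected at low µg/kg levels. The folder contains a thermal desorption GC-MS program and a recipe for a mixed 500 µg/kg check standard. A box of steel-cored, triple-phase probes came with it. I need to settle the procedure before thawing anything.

The carbon in those probes is tempting, but I cannot choose on coating alone. Steel-cored samplers can return no methanethiol while possibly overstating polysulfides. The metal might oxidize the thiol, though that is not established.

My main decision is therefore to pair an SPME thin film with a single glass-jacketed PDMS stir bar, gaining both area and capacity. After an hour's conditioning in nitrogen at 230 °C, they will hang at a fixed height over 3 g of pulp and internal standard in a closed 20 mL vial. I will allow 150 minutes at 40 °C without stirring, since cooler extraction can cost recovery and precision. Both then go into one tube for splitless desorption up to 240 °C, with Tenax TA trapping at −10 °C.

Experience elsewhere is mixed, so I need my own check. The inherited standard will not do: it is strong enough to disguise poor sensitivity and already contains the oxidation products. I will add only methanethiol, near 10 µg/kg, and see whether it appears and whether the polysulfides grow. Then I can calibrate in pulp.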